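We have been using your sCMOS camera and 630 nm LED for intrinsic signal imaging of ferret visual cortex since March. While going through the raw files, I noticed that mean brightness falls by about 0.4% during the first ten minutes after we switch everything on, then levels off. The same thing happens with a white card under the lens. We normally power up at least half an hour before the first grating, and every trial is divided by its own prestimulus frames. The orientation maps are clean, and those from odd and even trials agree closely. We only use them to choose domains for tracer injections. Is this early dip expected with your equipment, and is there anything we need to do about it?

Yes, a small dip that levels off like this is normal warm-up behavior, and you don't need to change anything. The likeliest source is the LED, since red LEDs lose a little output as they heat up and then stabilize once the heat sink reaches a steady temperature. The camera settling to its operating temperature may also contribute. Seeing the same thing with a white card tells you that it comes from the equipment rather than the animal.

Although 0.4% is larger than a typical orientation signal, your routine already deals with it twice. The dip is over about twenty minutes before your first grating, and dividing each trial by its own prestimulus frames removes slow changes in brightness between trials. Only drift within the few seconds of a trial survives that division, and after warm-up this is negligible. Clean maps that agree between odd and even trials are good evidence that you have what you need to place tracer injections, and there is no reason to reprocess the data collected since March.

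Keep the half-hour warm-up, with the LED lit at the intensity you will use for imaging, since it only warms up properly while it is on.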